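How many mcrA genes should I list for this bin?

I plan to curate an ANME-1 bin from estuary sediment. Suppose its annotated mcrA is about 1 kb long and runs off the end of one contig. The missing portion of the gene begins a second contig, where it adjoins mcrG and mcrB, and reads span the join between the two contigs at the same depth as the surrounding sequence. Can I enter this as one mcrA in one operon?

Yes. A short ANME-1 mcrA suggests an extra copy when it has neighbors of its own, typically integrase genes, and the raw DNA beside mcrBG holds a fragment covering some of the same gene positions. Counting annotations alone misses that fragment.

Your pieces are complementary, they meet at contig ends, and reads physically link them. That is one gene divided by an assembly break. Join the pieces using the spanning reads, note both contig names in your record, and enter one mcrA in a single mcrBGA operon.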